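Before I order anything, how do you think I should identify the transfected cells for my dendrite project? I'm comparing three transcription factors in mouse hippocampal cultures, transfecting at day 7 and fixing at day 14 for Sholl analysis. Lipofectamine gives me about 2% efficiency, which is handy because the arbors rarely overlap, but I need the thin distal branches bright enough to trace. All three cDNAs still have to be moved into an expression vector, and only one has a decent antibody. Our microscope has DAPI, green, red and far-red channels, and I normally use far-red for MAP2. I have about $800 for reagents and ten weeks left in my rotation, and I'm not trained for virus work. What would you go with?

I'd co-transfect a separate CAG-EGFP fill with each HA-tagged factor, at about 1:3 by mass. Most green neurons will receive both, and separate GFP is usually brighter than IRES or 2A versions. It also avoids a 2A link, which can weaken some factors.

Clone all three into the same CAG backbone, with empty vector plus GFP as your control. Stain GFP in green to bring out distal branches, HA in red, and MAP2 in far-red. Trace green cells with HA-positive nuclei, using coded GFP images. If you borrow the backbones, $800 should cover cloning, sequencing and probably both antibodies.

Pilot one construct by week three, checking co-expression and health at day 14, and use your good antibody to validate HA detection. If co-expression is poor, adjust the ratio before switching to GFP-P2A-factor constructs with anti-GFP staining. With either design, retest a factor untagged before calling it inactive.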